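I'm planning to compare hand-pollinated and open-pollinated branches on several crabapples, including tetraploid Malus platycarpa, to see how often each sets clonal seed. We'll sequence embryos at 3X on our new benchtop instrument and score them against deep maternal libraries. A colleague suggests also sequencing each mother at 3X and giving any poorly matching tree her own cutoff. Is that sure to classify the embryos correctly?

No. A looser cutoff may admit sexual embryos and still miss clones. You do need the check, though, because some tetraploid apples mismatch their own DNA enough at low coverage to make clones look outcrossed. The gap on your instrument has to be measured.

Prepare two 3X replicates per mother alongside her embryos, and score them against her deep library. Keep the shared cutoff wherever they agree with the other mothers' replicates. If both stay low after you check sample identity, mapping and calling, give her a separate baseline. Compare her branches only once seed flow cytometry or deeper genotyping supports the calls.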